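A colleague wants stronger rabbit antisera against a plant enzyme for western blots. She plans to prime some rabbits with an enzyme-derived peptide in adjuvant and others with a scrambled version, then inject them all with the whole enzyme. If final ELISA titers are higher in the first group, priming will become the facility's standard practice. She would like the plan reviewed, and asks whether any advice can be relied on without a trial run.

Each final titer reflects the enzyme injections plus whatever the earlier priming did, so a gap between groups can come from either peptide. In mice immunized intranasally with protein, at least one unrelated priming peptide lowers titers about threefold, making a neutral test peptide look useful. Whether this extends to rabbits, scrambled peptides or injected protein is open.

She should add rabbits primed with adjuvant alone, and a buffer group to measure the adjuvant's effect, then give everyone identical enzyme injections. ANOVA on final log titers will supply confidence intervals for each peptide's difference from adjuvant alone.

She can rely on that design and analysis without a trial run, since they work whatever might cause a drop. She cannot assume that her scramble is inert or borrow threefold as a correction. Neither a homology search nor an early bleed will clear it. That takes a match to adjuvant alone within a narrow interval after the full schedule, with more animals if the interval is inconclusive.

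She should adopt priming only if it outperforms both adjuvant alone and the scramble.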